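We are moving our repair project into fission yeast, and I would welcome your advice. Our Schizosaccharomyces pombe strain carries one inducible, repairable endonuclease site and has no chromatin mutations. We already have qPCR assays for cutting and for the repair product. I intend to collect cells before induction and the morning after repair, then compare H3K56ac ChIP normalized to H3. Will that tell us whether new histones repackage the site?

It could miss them completely. In budding yeast, H3K56ac delivered to a repaired break seems to be erased by sirtuins fast enough to keep your proposed ratio level, despite an active checkpoint. A rise emerges only under sirtuin inhibition, and then only briefly. Fission yeast also has a sirtuin that acts on K56, Hst4, but the budding yeast evidence is narrow and may not transfer. I would test the possibility directly.

1. Grow matched cultures with and without nicotinamide. Start from the budding yeast dose of 25 mM, and check that your cells tolerate it. It must be present before chromatin is rebuilt and remain until the last harvest.
2. Run your cutting and repair assays on both, since their schedules may differ.
3. Keep the uninduced sample, but replace the next-morning harvest with a tight series spanning the appearance of product. A late sample can be negative even when the drug works.
4. Divide each chromatin preparation between H3K56ac and total H3 precipitations. Amplify a site roughly 0.6 kb from the cut and an uncut control. Avoid strongly transcribed regions if possible, as their background acetylation can conceal a small gain.
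5. Compute R = (H3K56ac IP/input)/(H3 IP/input) and express it relative to the uncut sample. Give each locus its own curve so that global drug effects remain visible.
6. Compare checkpoint activation between cultures. Budding yeast workers follow Rad53, but Chk1 phosphorylation is the appropriate break readout for you.

A temporary increase at the break, absent from the control locus and the untreated cells, would support deposition followed by quick deacetylation. If untreated cells show it too, removal is less of an obstacle in your system. If neither culture does, check drug activity on a bulk H3K56ac immunoblot and antibody specificity with an rtt109 deletion. In every case, use the fall and return of total H3 to decide whether the site was repackaged.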